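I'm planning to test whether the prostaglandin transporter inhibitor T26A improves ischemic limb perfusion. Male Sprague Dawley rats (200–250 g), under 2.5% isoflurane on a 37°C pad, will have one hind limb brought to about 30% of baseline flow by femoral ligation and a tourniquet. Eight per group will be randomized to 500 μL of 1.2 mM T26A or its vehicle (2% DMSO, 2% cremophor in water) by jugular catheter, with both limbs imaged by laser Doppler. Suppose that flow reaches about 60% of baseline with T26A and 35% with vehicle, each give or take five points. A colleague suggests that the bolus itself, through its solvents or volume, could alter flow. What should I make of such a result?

A rat of this size has roughly 15 mL of blood, so 500 μL adds about 3%. That volume, or the DMSO and cremophor in it, could nudge pressure and flow. However, both groups receive the same volume and solvents by the same route, under the same anesthesia and warming, so the vehicle group already measures what your colleague has in mind. It moves only from about 30% to 35%, and that includes any spontaneous recovery or collateral opening. The bolus therefore cannot account for the further 25 points seen with T26A.

That gap is also large against the scatter. With eight randomized rats per group and five points taken as the standard deviation, the 95% confidence interval for the difference would be roughly 20 to 30 points.

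You should take the result as good evidence that T26A acutely improves laser Doppler perfusion in the ischemic limb, roughly doubling it from the ischemic level and restoring about 40% of the lost flow, against less than 10% with vehicle.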